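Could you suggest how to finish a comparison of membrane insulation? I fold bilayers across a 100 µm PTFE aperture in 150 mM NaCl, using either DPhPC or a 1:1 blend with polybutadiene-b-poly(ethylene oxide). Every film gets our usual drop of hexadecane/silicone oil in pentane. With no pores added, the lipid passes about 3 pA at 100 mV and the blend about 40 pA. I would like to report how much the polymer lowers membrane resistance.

The silicone oil in your usual drop stands out. Pure DPhPC seals with or without it, but this hybrid is reported to leak with the mixture and seal with hexadecane alone. Oil stays in the membrane's supporting rim after the pentane evaporates, so your identical preparation may handicap only the blend. Refolding would leave that oil in place.

Take a fresh film and a silicone-free chamber. Apply a drop of 4% v/v hexadecane in pentane and let it dry for about two minutes. Fold each composition as before, wait five to ten minutes, and check capacitance to exclude an oil plug. From steady currents, calculate G = [I(V) − I(0)]/V, aiming below roughly 0.1 nS.

The evidence for the incompatibility is qualitative and covers one short copolymer, so test both compositions with both pretreatments on several independent membranes each. If only the blend with silicone oil conducts excessively, report an oil incompatibility. Use the two hexadecane groups to judge whether the polymer lowers resistance at all.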